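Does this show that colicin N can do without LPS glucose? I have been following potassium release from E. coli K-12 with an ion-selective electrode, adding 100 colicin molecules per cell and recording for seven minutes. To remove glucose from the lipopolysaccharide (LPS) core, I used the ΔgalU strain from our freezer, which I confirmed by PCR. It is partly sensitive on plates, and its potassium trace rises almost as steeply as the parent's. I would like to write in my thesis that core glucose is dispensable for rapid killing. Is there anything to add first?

**Best answer**

Add ΔwaaG and ΔwaaF, because ΔgalU cannot support that conclusion. GalU supplies UDP-glucose, whereas WaaG attaches the first glucose to the core. Removing the transferase prevents attachment, but removing the supplier can leave a trickle. A cell has about a million LPS molecules, so even a hypothetical 1% remainder would provide a hundred receptors for each colicin you add. That explanation is plausible, although the remainder needs measuring.

1. Sort your strains by function. WaaF and WaaG are backbone transferases acting before or at the glucose, so their deletions are candidate negative controls. Treat supply mutants, and branch mutants such as ΔwaaQ, as possible responders.
2. Pilot every strain on the electrode at your dose and duration. Expect ΔwaaF, the safest control, to stay flat and resist in growth tests. Expect ΔwaaG to stay flat in short runs even though, like ΔgalU, it is partly sensitive by growth. Plates cannot choose between them.
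3. Suspend about five billion washed, mid-log cells in 6 ml at 37°C. Avoid high salt, since 300 mM NaCl prevents LPS binding in vitro.
4. Calculate moles of colicin as molecules per cell times cell number, divided by Avogadro's number. You need about 0.83 pmol.
5. Allow about five minutes for potassium reaccumulation, add colicin a minute after the baseline settles, and record every five seconds.
6. Zero each trace at addition, subtract untreated drift, and divide each mutant's initial slope by the parent's. Use at least three independent runs, and call a strain a non-responder only if it matches its untreated control.
7. Examine the ΔgalU LPS beside that of ΔwaaG, remembering that a small remainder could escape detection.

If ΔwaaG stays flat while ΔgalU responds, your data favour a requirement for glucose. Keep that claim to this colicin, strain background and dose.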